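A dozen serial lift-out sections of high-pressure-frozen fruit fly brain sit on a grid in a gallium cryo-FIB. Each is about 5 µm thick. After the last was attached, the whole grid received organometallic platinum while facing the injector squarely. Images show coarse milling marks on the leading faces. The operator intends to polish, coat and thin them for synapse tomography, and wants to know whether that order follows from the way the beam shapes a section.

Begin with the finished lamella. Its thickness varies wherever the beam cuts unevenly, so gaps in the front coating produce streaks behind them. A continuous coating needs a smooth face, which calls for polishing.

Now apply the same reasoning to the polish. That beam enters through the top. If the top is bare, its irregularities probably propagate down the face even at low current, and a cap must come first.

Here, the deposition after attachment already covered every top. The condition is met, and the operator's order is right.

Therefore, polish at 30 kV and 1 nA with the grid perpendicular to the beam, and confirm that the faces are smooth. Coat them for about 60 seconds at roughly 10°. Thin with progressively smaller currents, ending at 150–200 nm with 50 pA and a 0.4–0.8° overtilt.

This mechanism is inferred, and findings across laboratories are mixed. Examine the first brain lamella by cryo-TEM for continuous platinum and even thickness before milling the others.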